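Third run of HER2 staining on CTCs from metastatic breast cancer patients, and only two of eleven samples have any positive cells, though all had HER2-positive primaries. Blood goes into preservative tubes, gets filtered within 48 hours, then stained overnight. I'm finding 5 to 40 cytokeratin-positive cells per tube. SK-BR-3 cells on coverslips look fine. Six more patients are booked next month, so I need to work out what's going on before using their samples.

My best bet is that the preservative or processing is costing you HER2 signal. SK-BR-3 cells on coverslips skip the tube and filter, and express so much HER2 that they can look fine in an assay that misses most CTCs.

Before next month, spike about 500 cells per tube into healthy donor blood, using SK-BR-3, a moderate expresser such as MDA-MB-453, and HER2-negative MDA-MB-468 separately. Compare EDTA blood filtered within two hours with preservative tubes held for 4, 24 and 48 hours. Stain alongside your coverslips and measure intensity per cell at fixed exposure.

If signal falls with storage, filter the patient samples the same day. If it is poor in all the preservative tubes, try another clone or antigen retrieval (citrate pH 6, 95°C, 10 to 20 minutes) on spare spiked filters. If EDTA samples are dim too, look at staining and filter background: reduce permeabilization to 0.1% Triton for five minutes, retitrate the antibody and use a bright far-red secondary.

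The next possibility is that the result is real. CTCs often differ from the primary, particularly after HER2-directed therapy, and five cells can easily miss a positive minority. Compare your results with treatment histories and any recent metastatic biopsies, and make sure the cells you count are nucleated and CD45-negative.

Check your antibody's epitope too, since trastuzumab or pertuzumab in patients can block an overlapping extracellular site. Preincubating SK-BR-3 with the drug at 100 µg/mL for an hour will test that, and an intracellular-domain antibody avoids the problem.

If MDA-MB-453 stays clearly above the negative line at 48 hours and masking is excluded, I'd believe your results and carry on. If things are still unresolved next month, collect an extra EDTA tube if consent allows, filter it promptly and fix in 4% formaldehyde for ten minutes. Include a spiked control with every patient run.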